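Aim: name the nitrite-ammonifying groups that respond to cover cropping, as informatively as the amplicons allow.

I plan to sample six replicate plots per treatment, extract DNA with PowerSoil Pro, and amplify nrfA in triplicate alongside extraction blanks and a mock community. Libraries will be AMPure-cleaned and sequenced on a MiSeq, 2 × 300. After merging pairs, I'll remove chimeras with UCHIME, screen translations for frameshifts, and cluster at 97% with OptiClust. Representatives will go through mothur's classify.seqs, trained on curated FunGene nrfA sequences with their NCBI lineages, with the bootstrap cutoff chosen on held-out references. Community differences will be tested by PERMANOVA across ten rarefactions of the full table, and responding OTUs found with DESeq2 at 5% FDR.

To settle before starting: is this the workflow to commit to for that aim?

What matters here is whether a responding sequence ends up with a meaningful name, so I am tracing what each step does to that information. Bead beating and degenerate primers favour some organisms, while humic carryover can inhibit amplification. The kit removes most inhibitors, however, and the remaining biases should be broadly shared between treatments.

AMPure selects by size as well as cleaning, and common nrfA amplicons are short, roughly 250 bases. With adapters attached, they should survive an ordinary bead ratio. Long reads may run into adapter, but merging can remove the overhangs, and the mock community would reveal trouble. Frameshift screening should spare real length variants because these preserve the reading frame. Rarefaction discards reads, but that is tolerable for PERMANOVA, provided DESeq2 receives the original counts as usual.

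The NCBI lineages look like neutral labels, yet they impose the host's taxonomy on a gene with its own history. The nrfA gene has moved between lineages, and some genomes carry divergent copies, so one taxon can occupy several branches and one branch can contain several taxa. The classifier compares short nucleotide words, which also lose signal quickly as synonymous changes accumulate. Many soil sequences will be distant from any named reference. Tuning the bootstrap cutoff limits false names, but it does so by leaving sequences unclassified, and held-out references are probably easier than soil reads.

I therefore expect that many responders could be labelled only as bacteria or by phylum, even when they belong to a recognisable NrfA clade. Aligning translations and locating them on a tree would retain that relationship, although short fragments will leave some positions uncertain.

I would make one change before committing: name the OTUs by phylogenetic placement on a full-length NrfA protein reference tree, using a tool such as EPA-ng, and report clades with their support, adding taxon names where the references agree. I am fairly confident that this reduces the risk of uninformative names.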